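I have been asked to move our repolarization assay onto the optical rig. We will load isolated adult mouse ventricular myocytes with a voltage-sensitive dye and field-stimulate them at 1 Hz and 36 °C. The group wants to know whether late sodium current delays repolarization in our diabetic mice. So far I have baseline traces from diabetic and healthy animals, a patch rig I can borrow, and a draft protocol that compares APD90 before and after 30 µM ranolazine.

The usual approach is to add ranolazine and take the shortening as the contribution of late current. In mouse cells under these conditions, though, I should expect APD90 to lengthen even while late current is inhibited. Mice have very little IKr, but ruling out that off-target leaves others. Block of another potassium current is plausible, although the mechanism is unknown. Reading voltage with a dye changes none of this.

So I need a separate prediction for each compound, and a more selective blocker for the main test.

1. I will use 10 µM eleclazine and expect shortening. Ranolazine can go on separate cells, with prolongation predicted. It cannot be my positive control for shortening.
2. I will treat healthy cells too. Their small late current appears to affect repolarization, so they should also shorten, possibly by a similar percentage. A response in diabetic cells alone would not establish excess current.
3. On the patch rig, I will confirm block at the same concentrations, stepping from −120 to −20 mV for one second every ten seconds. I will subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate from 350 to 800 ms, and divide by capacitance.
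4. For each imaged cell, I will calculate 100 × (drug APD90 − baseline APD90)/baseline APD90. If the optics resolve APD25, I will add triangulation, APD90 − APD25, since only late repolarization may change.
5. I will run vehicle cells with matching timing and illumination to exclude drift.

If both drugs reduce the current but move APD90 in opposite directions, I will suspect additional ranolazine targets. The evidence for these predictions is thin and covers one concentration of each drug, so I will get effect sizes from a pilot. Faster pacing or whole hearts would need their own check.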